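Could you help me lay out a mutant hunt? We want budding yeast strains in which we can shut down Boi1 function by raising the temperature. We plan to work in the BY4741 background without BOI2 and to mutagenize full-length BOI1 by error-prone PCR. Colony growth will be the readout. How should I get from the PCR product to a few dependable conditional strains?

The choice that matters most is to include 35°C in the first screen. In your background, some plasmid-borne, full-length boi1 alleles support growth at 26°C, fail at 35°C, and support it again at 37°C. The familiar comparison of 26°C with 37°C passes over them.

1. Set up a plasmid shuffle, which yields conditional BOI1 alleles where chromosomal integration does not. Use a strain deleted for both BOI1 and BOI2, kept alive by wild-type BOI1 on a URA3 plasmid.

2. Clone the mutagenized gene, under its own promoter, into a centromeric vector with another marker, such as LEU2. Transform the strain and select at 26°C. Carry an unmutagenized control through every step.

3. Replicate onto 5-FOA medium at 26°C to select cells that have lost the covering plasmid.

4. Replicate the survivors to 26, 35 and 37°C and incubate for two days. Using both warm plates is the best first approach for a new library. Keep both throughout, since hits may be too scarce for a small trial run to show that either is dispensable.

5. Save every colony that grows at 26°C but fails at 35°C, at 37°C, or at both. Growth at 37°C is no reason to reject a colony that fails at 35°C, and anything discarded now is beyond the reach of a retest.

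6. Recover each candidate plasmid, sequence the insert, and shuffle it into fresh host cells to confirm that the defect follows the plasmid.

7. Spot serial dilutions beside wild type at 26, 30, 35 and 37°C, and score after two days.

8. Repeat that series whenever you alter the construct. For example, full-length Boi1 with W794R supports growth at 37°C, whereas the isolated PH domain with that substitution fails at both 35°C and 37°C.

Once you have an allele's profile, maintain the strain at 26°C and run your experiments at one temperature where it clearly fails and wild type grows.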